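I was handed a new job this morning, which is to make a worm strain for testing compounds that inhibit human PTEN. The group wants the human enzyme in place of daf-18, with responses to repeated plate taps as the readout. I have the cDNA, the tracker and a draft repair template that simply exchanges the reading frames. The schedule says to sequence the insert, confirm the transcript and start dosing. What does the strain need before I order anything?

I need rescue first, or there will be nothing to inhibit. With daf-18's promoter and 3′ UTR around it, PTEN can be transcribed and still leave worms behaving as nulls.

I'll redraw the locus as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette staying downstream. That version can rescue at single copy. The reason is unsettled, so I won't trim any part.

Before dosing, I'll track it beside wild type and a matched null on the same day. Rescue may be partial, and I need a window much wider than the differences between plates.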